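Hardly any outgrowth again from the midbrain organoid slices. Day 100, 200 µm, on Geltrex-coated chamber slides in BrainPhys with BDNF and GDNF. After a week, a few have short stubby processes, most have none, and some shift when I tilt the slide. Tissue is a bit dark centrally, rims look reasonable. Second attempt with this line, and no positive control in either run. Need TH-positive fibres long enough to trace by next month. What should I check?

Check attachment first, since slices that shift rarely extend fibres. Geltrex alone can hold poorly on glass, so try 0.1 mg/mL poly-L-ornithine, rinsed, then Geltrex or 10 to 20 µg/mL laminin. Plate within 1 to 3 hours of cutting, as slices floated for days can stop sticking. Keep them barely covered overnight, then top up and use gentle half feeds.

Next, run a live/dead stain on a fresh slice. Dark centres are common and often drop out, leaving a usable ring, but dead rims suggest cutting damage, so cut in cold, oxygenated buffer. Stain a spare for TH and FOXA2 now, because a batch with few dopaminergic neurons needs replacing.

Include a line known to sprout. If only yours fails, suspect the tissue; if both fail, suspect coating, plating delay or medium, including missing B27.

Given the deadline, also embed some rim pieces in undiluted Geltrex drops, using day 40 to 60 organoids if available. Allow two weeks before tracing.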